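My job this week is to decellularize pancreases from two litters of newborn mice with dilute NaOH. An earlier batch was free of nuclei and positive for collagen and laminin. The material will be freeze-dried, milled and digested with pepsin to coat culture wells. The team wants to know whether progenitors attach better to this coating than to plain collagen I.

Getting the cells out thoroughly matters most here, because leftover debris could alter attachment and be mistaken for an effect of the matrix.

Newborn tissue does make me think about collapse. Its matrix loses its shape even in brief, dilute NaOH, and when someone needs intact lobules, the remedy is to crosslink the fresh organ in 5 mM EDC for 5 minutes. But this material is going to be milled and digested, so nothing depends on its layout. Added crosslinks could also make it harder to dissolve. I will use the ordinary extraction, with agitation throughout and thorough ultrapure water rinses between reagents.

1. I will put the fresh organs in acetone for 2 hours, renewing it after the first hour.
2. I will move them to 10 mM NaOH and take them out as soon as they are completely clear, probably at about 20 minutes.
3. I will give them about 500 U of DNase I at 37°C for 2 hours.
4. I will wash them for three days in PBS containing penicillin and streptomycin.
5. I will section a few pieces to confirm that nuclei, cytoplasm and E-cadherin are gone and that collagen and laminin remain. A dense appearance will be no reason to reject them.
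6. I will rinse out the salts, freeze-dry and mill the rest, digest it with pepsin in dilute acid, and neutralize it.
7. I will coat wells with the digest or collagen I at matched protein concentrations, seed equal cell numbers, and count attached cells after identical washes.

When I hand over the results, I will mention that alkali removes most sulfated glycosaminoglycans, so the coating represents only part of the native matrix.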